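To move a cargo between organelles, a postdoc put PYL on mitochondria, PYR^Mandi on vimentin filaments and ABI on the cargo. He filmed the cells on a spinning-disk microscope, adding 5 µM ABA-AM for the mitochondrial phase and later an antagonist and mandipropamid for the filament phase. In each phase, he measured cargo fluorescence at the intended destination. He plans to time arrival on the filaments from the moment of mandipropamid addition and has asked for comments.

Some cargo may reach the filaments before his clock starts. PYR^Mandi derives from an abscisic acid receptor, and micromolar ABA-AM still makes it bind ABI weakly, even when PYL is available. Scoring only mitochondria during that phase cannot reveal this. The leak runs one way, as mandipropamid does not detectably engage PYL. The main remedy is less ABA-AM, chosen as follows.

1. He should apply each ligand alone at 5 µM, examine both receptors, and then dilute ABA-AM through a series that includes 200 nM. There, stray binding should be under 10%, with PYL recruitment in about ten minutes.
2. To quantify binding, he should express cytosolic versions in three colors and perform raster spectral image correlation spectroscopy on a spectral laser-scanning confocal. Only cells with all three intensities within threefold should count.
3. For each pair, he should compute max(Gij/Gi, Gij/Gj), where Gij is the cross-correlation amplitude and Gi and Gj are the autocorrelation amplitudes.
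4. He should fit each cross-correlation with a diffusion model. Meaningful parameters indicate binding even when it is faint, and noise that prevents meaningful convergence scores zero.
5. He should convert the values to efficiencies by subtracting an unlinked-fluorophore control and normalizing to tandem fusions from the same day.
6. He should select a dose that combines tolerable leak with enough PYL binding, expecting ABA-AM to recruit less efficiently than mandipropamid.
7. Back on the spinning disk, he should measure colocalization with both anchors before and after every addition. A reasonable sequence is 200 nM ABA-AM, 20 µM of the antagonist PANMe to release the cargo, and 200 nM mandipropamid.

These amounts are starting points drawn from sparse COS-7 evidence. His timing becomes interpretable once he shows that the filament signal stays near baseline until the final addition.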